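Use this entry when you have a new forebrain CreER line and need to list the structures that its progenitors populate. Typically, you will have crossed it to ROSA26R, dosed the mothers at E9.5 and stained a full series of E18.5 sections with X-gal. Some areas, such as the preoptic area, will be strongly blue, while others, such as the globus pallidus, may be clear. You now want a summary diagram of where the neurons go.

Blue cells appear when a progenitor recombines the reporter and its descendants go on expressing it. Failure of either event leaves a clear region that looks just like one receiving no neurons.

1. Check recombination before anything else. With the right driver, ROSA26R marks most adult forebrain neurons, making weak or mistimed Cre the first suspect. Confirm activity before the relevant neurons are produced, and excise any neomycin cassette, which can reduce labeling. Compare pulses on consecutive days, since each marks cells roughly 12 to 48 hours later.

2. If an absence matters, set up separate crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. ROSA26R apparently misses some neurons in Fgf8-CreER and Fgf17-CreER lineages, even at E18.5. The cause is unknown, the evidence is qualitative and labs' findings conflict, so test your own line. Keep both crosses because Tau does not show progenitors.

3. Compare at one age with identical tamoxifen treatment and section levels, so that differences reflect the reporter. Label found only with Tau suggests a ROSA26R false negative. Follow Tau animals to about six weeks after birth to identify mature subtypes.

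4. Co-stain for subtype markers. Divide double-positive cells by reporter-positive cells for the lineage's composition, and by marker-positive cells for its labeled share of the subtype. You need both because sparse label can cover most of a rare population. The best-labeled subtypes set a rough lower bound on recombination efficiency.

5. Investigate surprising label with no-tamoxifen controls, which reveal leakiness, and Cre in situ hybridization, which shows where the driver is expressed.

6. Draw stained structures as recipients. Mark clear ones "no contribution detected," naming the driver, timing and reporter. Do not scale counts up for supposedly missed cells, because no correction factor exists and a clear region may truly have none.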